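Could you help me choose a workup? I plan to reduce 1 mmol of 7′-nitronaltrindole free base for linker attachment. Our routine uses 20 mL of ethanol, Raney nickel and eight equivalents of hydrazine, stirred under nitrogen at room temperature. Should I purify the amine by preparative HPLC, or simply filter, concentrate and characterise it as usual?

A reactive step applied to a many-featured molecule does make me pause, because it can generate close relatives that travel with the product. In RNA sequencing, for instance, the copying step can turn its own primer into convincing false tags, possibly by switching templates.

For your compound, the corresponding trouble arises over Pd/C in HCl buffer, which can give a chlorinated amine, 34 Da heavier and probably substituted on the phenol ring. That amine could take up your linker too. But it requires a chlorine supply, and you are using the free base with nickel and hydrazine, an HCl-free method that gives good yields without chromatography.

Take the simpler route. Allow about an hour for the yellow colour to fade, filter through Celite, and wash with ethanol, methanol and hot methanol, keeping the pyrophoric cake wet. Then concentrate and characterise as you normally would.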